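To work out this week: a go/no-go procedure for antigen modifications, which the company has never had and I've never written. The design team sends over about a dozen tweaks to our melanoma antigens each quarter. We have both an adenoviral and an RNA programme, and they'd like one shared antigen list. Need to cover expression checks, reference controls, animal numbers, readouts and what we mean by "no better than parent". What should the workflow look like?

I'd use staged gates, with criteria agreed beforehand and a separate verdict for each platform, since a gain in one may not show in the other.

1. Require a proposed mechanism for each tweak, and check that important epitopes survive.
2. Compare expression with parent in three independent experiments, using adenoviral shuttle plasmids and your actual RNA format. Judge designs intended for rapid degradation by presentation, and those aimed at antigen-presenting cells in human dendritic cells. Advance three or four.
3. Titrate parent once per platform to find a dose giving roughly half-maximal responses, because saturation hides improvements. Adenovirus can hide them even when diluted, possibly because each transduced cell still makes ample antigen, so wait for the low-dose RNA result before dropping a tied variant.
4. Screen at that dose in both platforms, starting with six to eight randomised mice per group. Include parent made alongside, a frozen reference lot and three irrelevant-antigen controls.
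5. Use one primary readout, such as interferon gamma positive CD8 cells against native peptides, around day 14 for adenovirus or seven days after an RNA boost.
6. Confirm winners with fresh batches, sizing groups from your observed variance, then test tumour control and human HLA presentation.

I'd define go as at least twofold over parent, with the 95% confidence interval above one. "No better than parent" means the upper limit falls below twofold, excluding a worthwhile gain for that platform and species. Anything else is inconclusive and gets one repeat.

The shared list takes variants that win in one platform and hold up in the other, say with a lower limit above 0.67. Otherwise, parent stays.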